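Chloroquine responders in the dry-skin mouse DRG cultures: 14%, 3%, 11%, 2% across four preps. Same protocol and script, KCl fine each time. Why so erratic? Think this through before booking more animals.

My best bet is that I'm sampling different neurons each time. Chloroquine responders are a small population, roughly 5 to 10% normally, and only ganglia supplying the treated skin should show a dry-skin increase. Pooling extra levels dilutes that, while losing small neurons during dissociation or cleanup lowers the count without affecting KCl responses. The fix is to take the same levels and standardize digestion, spins, NGF and time in culture, imaging at about 18 to 24 hours.

Next is the threshold. If the script uses baseline SD or buffer peaks, dry-skin neurons that fire spontaneously or respond to the buffer addition itself could raise the cutoff and hide real responses. I'd then cap every coverslip's cutoff at one fixed ceiling, set above the noise in quiet recordings, rescore everything and count buffer responders separately against that ceiling. Counting error also matters: with 50 neurons per prep, I'm comparing one cell with seven, which could be chance. With several hundred, it isn't. Last is the chloroquine itself, which I should make fresh at 1 mM, with the pH checked.

The existing recordings should separate most of this in an afternoon. I'll list each prep's neuron count, soma sizes and cutoffs, then inspect about 50 rejected small neurons per prep, blinded. Fewer small cells in the low preps points to dissociation, while obvious transients under high cutoffs point to scoring. If both look fine, I'll check the dissection notes and any scratching records, since the skin treatment may have taken unevenly.

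I'll hold the booking until that's done. If nothing turns up, I'll pilot one dry-skin and one water-treated mouse side by side, scoring at least 300 KCl-positive neurons each across three coverslips, with buffer, chloroquine, 1 µM capsaicin and then KCl. Disagreement between coverslips beyond counting error would suggest delivery or scoring. If preps still swing, Mrgpra3 in situ on sections would test for an expanded population without dissociation.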